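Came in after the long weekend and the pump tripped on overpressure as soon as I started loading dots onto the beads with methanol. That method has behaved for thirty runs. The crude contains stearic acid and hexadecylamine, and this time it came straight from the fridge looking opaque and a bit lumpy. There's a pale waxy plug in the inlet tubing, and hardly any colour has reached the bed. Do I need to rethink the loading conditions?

No, the cold crude is almost certainly the cause. Stearic acid, hexadecylamine and their salt solidify in the fridge, and that wax has blocked your inlet.

1. Release the pressure, disconnect the column and flush the tubing to waste with warm toluene, or replace it.
2. Warm the crude to about 50 to 60 °C with the cap loosened, swirling until clear. Spin out anything that remains.
3. Check the pressure with methanol alone. If it is high only with the column attached, clean or replace the inlet frit.
4. Load a small portion as usual, keeping the feed and line lukewarm if it clouds on cooling.

Avoid filtering the crude cold, since the wax can take dots with it.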